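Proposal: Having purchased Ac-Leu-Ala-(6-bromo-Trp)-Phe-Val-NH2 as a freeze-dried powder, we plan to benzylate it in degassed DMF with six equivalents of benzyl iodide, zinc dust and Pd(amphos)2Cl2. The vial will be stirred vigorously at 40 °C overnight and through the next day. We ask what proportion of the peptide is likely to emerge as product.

Review: Generous reagent and brisk stirring are being applied to a substance that may not go into solution. Neither raises a solubility limit, and a substrate in short supply gives unwanted pathways more opportunity. With leucine, phenylalanine and valine in the chain, I would anticipate a cloudy mixture and a disappointing product fraction. Bromotryptophan peptides that behave this way in neat DMF also suffer considerable bromine loss, probably for the same reason, so part of the purchase would be ruined.

Revise the solvent to 3:2 DMF/DMSO, both anhydrous, and see that the powder dissolves before degassing. DMSO does not prevent the coupling, but more is not better: on the sparse evidence available, ratios from 3:1 to 3:2 beat DMSO by itself. In that medium, aim for 80–90% product by LC-MS, with the debrominated peak below 10%.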